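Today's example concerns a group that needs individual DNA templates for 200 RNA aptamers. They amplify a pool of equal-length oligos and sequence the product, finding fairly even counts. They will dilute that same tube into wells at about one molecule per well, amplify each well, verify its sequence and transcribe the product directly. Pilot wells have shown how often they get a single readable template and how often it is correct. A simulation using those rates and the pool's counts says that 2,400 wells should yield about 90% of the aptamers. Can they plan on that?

Read counts predict recovery when they describe the population you actually sample. If you ligate a pool into a vector, transform bacteria and plate them, you create a new population, and its proportions can differ sharply from those of the PCR product. Some designs become so scarce that additional colonies hardly help. In that situation, you would sequence scraped transformants before forecasting anything.

Now look at what goes into these wells. The molecules come straight from the tube that was sequenced. There is no insertion step, no transformation and no competition among growing cells. Dilution samples molecules in proportion to their abundance, and the later PCR copies whatever has already landed in a well. The existing counts are therefore the right input.

So we do the ordinary calculation. For each aptamer, multiply its read frequency p by the correct fraction q and by u, the fraction of wells giving one readable template. Its chance of turning up in N wells is 1 − (1 − u·p·q)^N. Average that over all 200 aptamers. Their simulation already does the equivalent, so they should go ahead with 2,400 wells.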